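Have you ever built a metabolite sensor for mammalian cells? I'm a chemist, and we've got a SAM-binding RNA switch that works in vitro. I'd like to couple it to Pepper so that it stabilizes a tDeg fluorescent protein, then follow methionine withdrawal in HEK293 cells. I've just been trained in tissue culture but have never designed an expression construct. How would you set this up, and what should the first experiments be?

I haven't built one myself, but I'd start with two plasmids. One expresses your switch fused to Pepper from a U6 promoter in the Tornado cassette, which circularizes the RNA so it accumulates. The other expresses mNeonGreen-tDeg, with tDeg at the very C-terminus, plus separately translated mCherry for normalization. Drive this reporter from the fairly weak UbC promoter. CMV, and even the moderate EFS, can make it faster than cells degrade it, so they glow without Pepper. Adapt the Jaffrey lab's plasmids, order the inserts synthesized, and check you have the Tat-binding Pepper, since a dye-binding aptamer shares the name.

Join the switch to Pepper through a short stem that pairs only when SAM binds. Try six to ten stems of varying strength, avoiding runs of four or more Ts, which terminate U6 transcription.

First, compare reporter alone with reporter plus unmodified Pepper. Use 24-well plates, 500 ng DNA per well and about 3:1 RNA plasmid to reporter, and read by flow cytometry at 48 hours. The best promoter can vary with construct and timing, so test the weaker miniCMV alongside UbC. Once reporter alone is nearly dark and you see roughly tenfold activation, screen your stems alongside a mutant that cannot bind SAM. If all are bright, weaken the stem, and if all are dark, strengthen it.

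Then withdraw methionine for 0, 2, 4, 8 and 24 hours, including an add-back. Use dialysed serum, because ordinary serum supplies methionine. Starvation also slows translation, so keep unmodified Pepper as a control throughout. Confirm with about 30 mM cycloleucine in complete medium and LC-MS for SAM, expecting fluorescence to lag by hours.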